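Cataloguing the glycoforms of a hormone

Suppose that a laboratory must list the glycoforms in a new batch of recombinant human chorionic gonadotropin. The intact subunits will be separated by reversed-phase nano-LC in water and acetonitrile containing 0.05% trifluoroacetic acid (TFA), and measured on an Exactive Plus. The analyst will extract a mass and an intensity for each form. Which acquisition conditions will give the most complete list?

A hasty list would miss weak glycoforms and could count adducts as extra species. TFA splits each signal, adding peaks n × 113.993/z above the parent, where n is one to three and z is charge.

All Ion Fragmentation (AIF) at the minimum 10 eV lowers the adduct-to-parent ratio of abundant alpha glycoforms about tenfold and raises their signal about sixfold. Halving or blending TFA leaves the adducts, and in-source collision-induced dissociation can fail even at 100 V.

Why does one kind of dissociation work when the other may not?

AIF may knock the acid off, although the visible adducts cannot explain the whole gain. The in-source failure is unexplained and known from only one setup, where the column or source settings could matter.

Therefore compare both modes with no dissociation, holding sample, column and source constant. Check parent intensities and adduct ratios, and watch for shifts towards fewer sialic acids. Choose the most effective mode that preserves the pattern. If adducts still interfere and resolution can be spared, keep AIF and replace TFA entirely with 0.05% difluoroacetic acid.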